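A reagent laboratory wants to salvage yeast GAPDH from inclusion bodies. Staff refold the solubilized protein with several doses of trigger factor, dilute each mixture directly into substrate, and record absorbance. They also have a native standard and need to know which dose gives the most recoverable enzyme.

Slope is proportional to assembled enzyme. Chaperone-bound subunits can be nearly folded yet inactive, and rebinding delays their assembly after dilution. Thus, slope = k × recoverable enzyme × fraction assembled. More chaperone lowers the starting fraction, so initial slopes increasingly understate recovery. As the fraction approaches one, the slope peaks, and dividing by an equal amount of native standard cancels k.

Therefore, record well beyond the lag, which may exceed ten minutes. Calculate yield (%) = 100 × sample slope/native slope, using each trace's steepest linear segment after blank subtraction. For this enzyme, verify that more chaperone lengthens the lag.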